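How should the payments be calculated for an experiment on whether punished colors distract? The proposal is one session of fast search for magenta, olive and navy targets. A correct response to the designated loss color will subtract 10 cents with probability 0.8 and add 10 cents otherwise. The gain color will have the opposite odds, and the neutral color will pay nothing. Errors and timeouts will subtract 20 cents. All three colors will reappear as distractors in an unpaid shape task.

The telling detail is that a miss costs more than a correct response. A correct loss-color response is worth 0.8(−10) + 0.2(10) = −6 cents. With accuracy p and miss charge m, expected earnings per loss trial are

E = −6p − m(1 − p) = −m + (m − 6)p.

At m = 20, the slope is +14, so better attention earns money. Punishment requires a negative slope. Set m = 0, keeping an error beep and a "Too Slow" message.

The equation now favors never answering. Yet in single-session speeded color search with this feedback and 10-cent stakes, p averages about two-thirds, sagging late in training.

Correct counts equal presentations times accuracy, so equal presentations would give unequal successful practice. Always show the color with the lowest correct count, choosing randomly among ties, and measure later distraction against the trained neutral color.

Algebra cannot tell you whether people learn the loss. Pilot all of training, inspect accuracy and timeouts by color, block and person, and ask which color cost money. If responding persists and either behavior or answers show learning, adopt this schedule.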